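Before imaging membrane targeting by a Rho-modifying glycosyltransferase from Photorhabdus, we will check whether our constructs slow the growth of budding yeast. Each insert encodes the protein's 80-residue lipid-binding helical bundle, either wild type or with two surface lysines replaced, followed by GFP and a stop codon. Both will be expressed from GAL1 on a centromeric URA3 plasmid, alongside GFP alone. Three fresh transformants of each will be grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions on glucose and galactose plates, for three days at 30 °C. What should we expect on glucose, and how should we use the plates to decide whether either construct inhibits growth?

On glucose, GAL1 is strongly repressed, so I expect all three sets to grow alike through the dilution series. These inserts lack the glycosyltransferase domain, so there is no Rho modification to make trace leakiness a worry. Glucose therefore tells me whether I spotted similar numbers of viable cells. Any inhibition should appear on galactose, presumably through abundant protein crowding the membrane or sequestering anionic lipids.

A weak galactose spot only tells me that fewer cells grew, or that they grew more slowly. Galactose is a poorer carbon source, and cells coming from glucose lag before inducing, but GFP alone shares both handicaps, along with the general burden of expression. Washing limits glucose carryover, and three days should allow for the lag. A petite or otherwise odd clone could struggle specifically on galactose, but that is unlikely to recur in three independent transformants of one construct while sparing the controls. Plasmid loss could let cells escape inhibition, but on plates lacking uracil those cells cannot keep growing.

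Normal growth could also mean that a fusion is poorly expressed, particularly if the substitutions destabilize it. That would matter if I wanted to claim that the lysines cause toxicity. Here I only need to know whether these constructs slow growth as they will be used, and the planned imaging will show whether they make fluorescent protein.

I would go ahead as planned. After checking that the glucose spots match, I would compare each construct with GFP alone on the same selective galactose plate. Consistently smaller colonies, or growth ending one or more dilutions earlier across the three transformants, would indicate inhibition. If they match GFP, there is little risk of a growth defect large enough to compromise the imaging, although spotting can miss a slight one.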